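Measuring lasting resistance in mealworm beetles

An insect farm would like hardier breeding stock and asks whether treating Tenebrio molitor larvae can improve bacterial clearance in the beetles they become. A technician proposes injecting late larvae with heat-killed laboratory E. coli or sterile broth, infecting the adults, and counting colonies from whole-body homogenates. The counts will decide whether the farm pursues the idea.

A negative result from this design would settle little. Dead bacteria avoid carrying an infection into the adult, but something carried over may be exactly what protects it. In mosquitoes, heat-killed E. coli can do as little as a sterile wound, whereas live cells or undegradable beads can more than halve adult loads.

Make live, tetracycline-sensitive E. coli the main larval treatment. Find a dose that permits normal pupation, and confirm it by plating. Alongside it, rear untreated larvae and larvae given sterile broth, heat-killed cells or 1 µm carboxylate-modified microspheres.

Challenge adults of equal age with tetracycline-resistant E. coli, and plate individual homogenates on tetracycline 24 hours later, so that the larval strain goes uncounted. Plate unchallenged beetles on permissive agar to look for that strain. Use at least three trials, each with ten adults per treatment and sex.

The persistence explanation rests on narrow mosquito evidence, and killed cells may work in beetles. The comparison groups test this directly: protection from live cells and beads alone points to a stimulus that must endure metamorphosis.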